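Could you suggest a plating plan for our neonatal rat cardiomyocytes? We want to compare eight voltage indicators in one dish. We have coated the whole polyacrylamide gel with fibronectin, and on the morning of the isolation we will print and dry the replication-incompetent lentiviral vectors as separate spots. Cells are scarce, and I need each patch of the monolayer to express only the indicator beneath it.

Pipette the cells gently onto the dried spots, with no rinse beforehand or after attachment. The vector appears to stay mostly where printed, whereas washing may spread it to other patches. Give cardiomyocytes an undisturbed hour at room temperature, rather than the 30 minutes used for HEK293 cells. Then top up the medium, move them smoothly into the incubator, and first exchange it at 48 hours.

The case against rinsing is thin and comes from HEK293 cells. If you can spare a dish, rinse it and compare fluorescence at unprinted positions.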